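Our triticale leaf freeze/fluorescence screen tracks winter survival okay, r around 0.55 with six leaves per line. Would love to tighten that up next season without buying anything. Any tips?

Your best bet, if you now sample in early or midwinter, is to move to late winter. Leaves that have been through weeks of natural frost tend to track survival better than freshly hardened ones. An r of 0.55 is already respectable, given the noise in field survival.

- Sample undamaged leaves around February, before spring growth, and avoid sampling just after a thaw. This timing may not carry over to mild climates, so keep your usual date for one season and compare the two before averaging them.
- Go to 10 or 12 leaves per line, each from a different plant and spread across field replicates. Use the middle of the youngest fully expanded leaf.
- Pilot three temperatures, such as −12, −15 and −18 °C, and choose the one that best separates your checks.
- Put a little ice in each bag to prevent supercooling, and split every line across runs and shelves.
- Keep thawing time constant, dark adapt for 20 to 30 minutes, and measure in random order.
- Count plants in autumn and spring so that poor emergence isn't scored as winterkill.

Before next season, split your existing leaves into two sets of three and correlate the line means. Poor agreement means more leaves will pay, while good agreement favors better timing and better field scores. Also try RC/CSm, RC/CSo, TRo/CS and ETo/CS if you've relied on Fv/Fm. If their line means don't all correlate negatively with dissipation, DIo/CS, take that as a hint to sample later. Just keep leaves killed in the freezer in the data as fully damaged, because dropping their failed readings flatters tender lines.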